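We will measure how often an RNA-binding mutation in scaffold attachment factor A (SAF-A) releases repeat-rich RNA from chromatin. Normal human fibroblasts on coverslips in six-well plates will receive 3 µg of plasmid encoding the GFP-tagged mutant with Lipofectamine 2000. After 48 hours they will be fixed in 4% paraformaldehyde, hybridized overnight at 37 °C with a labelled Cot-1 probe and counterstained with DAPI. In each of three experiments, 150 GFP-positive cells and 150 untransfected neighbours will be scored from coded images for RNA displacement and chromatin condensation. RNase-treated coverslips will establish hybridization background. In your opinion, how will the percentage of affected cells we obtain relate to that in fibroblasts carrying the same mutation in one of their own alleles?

I picture a fibroblast taking up many plasmid copies. Within hours it starts making mutant SAF-A, and by 48 hours it may hold several times more mutant than normal protein, with little time to adapt. A heterozygous cell makes roughly equal amounts under native regulation and has had many divisions to compensate. Since displacement probably depends on competing with normal SAF-A, that difference in dose could decide whether a cell is affected at all. Scoring visibly green cells further favours high doses.

I also wonder whether excess SAF-A of any kind, together with lipofection stress, would disturb chromatin. That is plausible in the brightest cells, and neither untransfected neighbours nor RNase controls would reveal it. Wild-type SAF-A-GFP at matched brightness would, although even a clean result there would leave the mutant's dose unrealistic.

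I therefore expect your percentage to overestimate that in heterozygous fibroblasts, possibly greatly, since one normal allele might keep most RNA in place. I would add the wild-type control and plot the phenotype against total SAF-A staining, treating the weakest expressers as the closest approximation. The actual percentage requires a heterozygous knock-in or patient cells.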